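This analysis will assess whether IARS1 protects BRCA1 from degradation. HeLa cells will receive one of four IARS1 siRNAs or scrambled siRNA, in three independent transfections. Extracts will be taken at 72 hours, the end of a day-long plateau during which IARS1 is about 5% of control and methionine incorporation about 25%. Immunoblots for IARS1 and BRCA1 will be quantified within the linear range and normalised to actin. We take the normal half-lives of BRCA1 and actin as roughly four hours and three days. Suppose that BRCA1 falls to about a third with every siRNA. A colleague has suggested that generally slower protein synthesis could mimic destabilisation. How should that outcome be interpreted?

I picture the cell during that last day, short of charged isoleucine tRNA and making protein at a quarter of its usual rate. Suppose each BRCA1 molecule faces exactly its normal risk of degradation. Twenty-four hours is six half-lives, so the pool has time to settle at about 26% of control.

Would normalising to actin cancel that? Actin passes through only a third of a half-life, so it stays at roughly 85%. The ratio is then about 0.31, essentially the proposed result, with no change in stability. Earlier inhibition and altered growth would shift that estimate somewhat, but my colleague's mechanism is large enough to explain the whole fall. Agreement among four siRNAs argues against off-target effects, yet all four slow translation.

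I also wonder whether these starved cells are still cycling. Accumulation in G1 would lower BRCA1 expression further, though I don't need that to explain the numbers.

I would interpret the outcome as what reduced synthesis predicts, giving no evidence that IARS1 protects BRCA1. To test protection, I would measure BRCA1 decay by pulse-chase or cycloheximide chase over about eight hours, normalised to each condition's starting level. I would compare it with another synthetase knockdown giving similar translation inhibition. Faster decay specific to IARS1 loss would support the claim.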